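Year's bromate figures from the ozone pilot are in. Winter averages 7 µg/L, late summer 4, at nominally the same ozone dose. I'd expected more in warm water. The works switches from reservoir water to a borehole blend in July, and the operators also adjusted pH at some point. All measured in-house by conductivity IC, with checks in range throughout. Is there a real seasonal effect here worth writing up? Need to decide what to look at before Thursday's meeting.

You can't call it seasonal yet. Warmth normally increases bromate at equal ozone exposure, so the source switch or pH change is the likelier explanation. Before Thursday, I'd do the following:

1. Plot bromate and temperature by date, marking both changes. A step at either points to operations.
2. Get the pH logs, since lower pH suppresses bromate.
3. Compare bromide, ammonia, organic carbon and alkalinity between sources, and calculate ozone exposure from residuals, since equal dose doesn't mean equal exposure.
4. Spike the blend with 5 µg/L bromate. Higher chloride can depress results while clean checks pass.

Then look for a temperature trend within a period of constant source and pH. Without one, present the difference as confounded and propose bench ozonation of both waters at two temperatures.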